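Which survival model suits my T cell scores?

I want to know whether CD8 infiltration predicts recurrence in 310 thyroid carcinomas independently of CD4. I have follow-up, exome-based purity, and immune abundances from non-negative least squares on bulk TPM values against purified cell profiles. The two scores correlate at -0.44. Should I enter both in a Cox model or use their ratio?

Bulk tumor expression spans orders of magnitude, and a gene that is ordinary in purified immune cells can be enormous in a tumor. Least squares bends to fit it, handing shared T cell signal to whichever subset matches it better. Your -0.44 may reflect this, in which case a CD8 hazard ratio could really describe a few overexpressed genes. Settle the scores before modeling recurrence.

Start with immune genes that track inversely with purity (r ≤ -0.2, P ≤ 0.05). Correct batches across tumors and references jointly, form median profiles from at least ten samples each, and keep one representative of any types correlating at 0.9 or more. Exclude the union of the references' top 1% most expressed signature genes. For each tumor, choose non-negative coefficients minimizing the summed squared differences between its expression and the weighted sum of profiles.

Now recompute the Pearson correlation of CD4 with CD8. If it remains at or below -0.3, do what reference trimming cannot: **take the top remaining signature gene from each tumor, remove their union from every tumor and the reference, and refit. Continue until r is above -0.3.**

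Record both correlations and the excluded genes, and verify that losses were small and subset markers survive. The last correlation was selected by the procedure, so don't interpret it. The threshold is heuristic and accuracy gains against real counts are unproven. Staining some cases for both subsets is the best check, and an inverse relationship confirmed that way should stand.

Then enter both refitted scores in your Cox model with the clinical covariates, reporting hazard ratios per standard deviation. Skip the quotient, because coefficients aren't comparable between cell types and it isn't a cell ratio. If pruning uses up the markers or fails to relieve the anticorrelation, model total T cells and say that the subsets couldn't be separated.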